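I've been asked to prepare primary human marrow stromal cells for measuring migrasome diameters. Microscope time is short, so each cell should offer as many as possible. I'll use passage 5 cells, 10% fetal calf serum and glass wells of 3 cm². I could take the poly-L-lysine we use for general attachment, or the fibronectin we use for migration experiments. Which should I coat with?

My instinct says fibronectin, because migrasomes are named after migration. But that means choosing by the way something is usually said to arise, instead of by how much of it I get. The shortcut is safe only if nothing else contributes much. Once a second process supplies the same thing, a condition that does little for the first may still come out ahead.

For me the first process is crawling, and nothing in this job requires a cell to move. I only need migrasomes that are still in place when I image. Following my instinct would probably mean fewer measurements per session, and I'd be likely to blame the cells.

These cells do have another way. A stationary one can retract its edge and leave fibres bearing migrasomes. Reasoning alone wouldn't tell me which surface wins, but the available evidence, though slight, puts poly-L-lysine ahead of fibronectin, collagen IV and laminins at 24 hours. Firmer attachment and retention are probably responsible.

I'll use poly-L-lysine at 5 µg/cm², so each well needs 0.5 mL at 30 µg/mL. I'll seed sparsely, include fibronectin wells at the same dose to gauge the gain, and fix at about 24 hours without waiting for more to accumulate. Each image must take in the cell's entire perimeter, since the network may surround it.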